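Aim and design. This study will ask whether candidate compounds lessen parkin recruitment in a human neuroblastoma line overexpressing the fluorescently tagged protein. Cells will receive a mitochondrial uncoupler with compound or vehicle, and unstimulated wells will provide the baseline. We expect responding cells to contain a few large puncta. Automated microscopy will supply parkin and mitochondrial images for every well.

Analysis. With this morphology, we expect that counts may register uncoupling yet overlook partial inhibition. Alongside counts, we will therefore calculate each cell's summed punctum area and its ratio of mean punctum to mean remaining cytoplasmic fluorescence, retaining large clusters. Cells lacking puncta will be tallied, with area zero and ratio omitted.

Effect sizes will first be compared across baseline, fully stimulated and partly inhibited wells on at least three plates. Area and the ratio will be our primary endpoints provided that they resolve the intermediate response.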